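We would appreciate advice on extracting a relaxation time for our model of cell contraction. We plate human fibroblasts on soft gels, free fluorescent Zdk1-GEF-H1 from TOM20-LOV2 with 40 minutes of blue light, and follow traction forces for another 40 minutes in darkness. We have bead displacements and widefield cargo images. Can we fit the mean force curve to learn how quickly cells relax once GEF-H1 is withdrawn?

Your anchor is plain TOM20-LOV2, which tends to aggregate and can leave GEF-H1 cytosolic long after LOV2 reverts. Apparently slow relaxation could therefore be continued stimulation.

Go through the cargo images first. Fit forces only where bleach-corrected cytosolic fluorescence returns near baseline and mitochondria refill, compare the two time courses, and declare your exclusions. If few cells qualify, repeat with coiled-coil-flanked moxBFP between TOM20 and LOV2. Collect at least double the cells, because that version may also fail about half the time. This fraction is uncertain in fibroblasts, so run a pilot.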